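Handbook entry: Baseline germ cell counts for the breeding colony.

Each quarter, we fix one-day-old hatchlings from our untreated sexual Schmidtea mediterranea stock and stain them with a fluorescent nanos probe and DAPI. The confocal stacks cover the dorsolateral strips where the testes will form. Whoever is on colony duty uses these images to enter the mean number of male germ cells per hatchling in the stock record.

1. Confirm the region in the image log, because it determines whether one probe is enough. Ventrally beside the brain, more than half of a hatchling's nanos-positive cells lack piwi-1 and are probably somatic, so female counts need both markers. These stacks are dorsolateral, where essentially every nanos-positive cell also expresses piwi-1. Proceed with nanos alone.

2. Check that each stack spans the full depth of the labeled strip, since a truncated stack loses cells.

3. Move through the optical sections and mark each DAPI-stained nucleus surrounded by nanos signal. Projections can merge cells lying above one another.

4. Follow each marked nucleus into adjacent sections so that you count it only once.

5. Add the left and right sides, and enter the total without a correction factor. An extra probe would leave this number essentially unchanged, so there is no reason to restain.

6. Record the mean and spread across hatchlings, because the animal is the unit of replication. Include the age and region so that later quarters can be compared fairly.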